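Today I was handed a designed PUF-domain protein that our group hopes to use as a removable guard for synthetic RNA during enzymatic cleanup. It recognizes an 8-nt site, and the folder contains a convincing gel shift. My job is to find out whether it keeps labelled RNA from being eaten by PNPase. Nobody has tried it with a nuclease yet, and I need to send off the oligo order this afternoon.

I'll put the site right at the 3′ end, with a free hydroxyl and one spare nucleotide at most. Given a longer run-up, PNPase might knock the protein loose, and I'd wrongly write off our guard. I'll quantify undigested RNA against a protein-only lane, since there should be no smaller fragment, and make sure this short oligo is degraded with BSA. Any footprint mapping can wait for Dis3 and an extended RNA. I'm borrowing from one yeast PPR protein, and other labs' findings conflict, so I'll test a tailed version too.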